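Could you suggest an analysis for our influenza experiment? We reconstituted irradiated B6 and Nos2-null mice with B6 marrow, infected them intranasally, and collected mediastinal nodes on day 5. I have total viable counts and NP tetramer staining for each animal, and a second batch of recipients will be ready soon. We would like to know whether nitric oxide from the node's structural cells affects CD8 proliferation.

Most people would compare tetramer-positive numbers between hosts, but that assumes both nodes gathered precursors equally well. After irradiation, Nos2-null hosts can fail to trap circulating lymphocytes, although unirradiated knockouts do so normally. Poor recruitment can then mask or reverse a gain in proliferation. Support for this is limited, so test it directly.

Split each host type in your second batch into infected and mock-treated animals. Do likewise with unirradiated B6 and Nos2-null mice. Collect the same nodes throughout, at a time you have confirmed precedes effector exit.

Analyze swelling first. For each group, take the ratio of infected to mock geometric mean counts, using total cells and then bystanders. Compare groups through the group-by-infection interaction on log counts, with confidence intervals.

If the chimeras swell alike, compare their NP responses and see whether the difference matches that in intact mice. A matching increase points to suppression by radioresistant cells, including possibly leukocytes. If only the null chimeras fail to swell, leave the stromal role undecided and consider conditional deletion without irradiation.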